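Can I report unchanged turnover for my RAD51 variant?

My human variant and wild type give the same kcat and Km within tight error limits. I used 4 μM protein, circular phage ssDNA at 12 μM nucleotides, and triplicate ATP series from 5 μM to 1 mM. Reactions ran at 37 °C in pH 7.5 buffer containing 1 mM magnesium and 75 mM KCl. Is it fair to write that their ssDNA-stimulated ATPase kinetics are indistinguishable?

Yes, report them as indistinguishable under those conditions. Matching rates can mislead when ssDNA is in large excess, because wild-type RAD51 slows beyond its DNA optimum and may sink to the level of a defective variant. Your reactions contain 12 μM nucleotides for 4 μM protein, which is three per protomer. That is where wild type is expected to work fastest with this substrate and buffer, so there is no surplus DNA to hide a difference. Give both Michaelis–Menten fits with confidence intervals, and state the concentrations you used.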